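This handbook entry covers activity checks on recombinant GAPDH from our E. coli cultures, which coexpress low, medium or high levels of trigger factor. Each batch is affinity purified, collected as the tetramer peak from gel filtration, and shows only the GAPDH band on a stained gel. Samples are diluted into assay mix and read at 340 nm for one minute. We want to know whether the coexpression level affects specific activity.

Use ordinary initial rates for these batches. Long recordings are needed when chaperone accompanies unassembled subunits into the cuvette and delays their assembly, making early slopes too low. Here, purification has removed the trigger factor and selected enzyme that is already tetrameric, so that delay does not arise.

1. Measure each batch's protein concentration and assay equal masses, so that differences in expression do not masquerade as differences in quality.
2. Dilute just before use and begin reading promptly, because dilute enzyme can lose activity on standing.
3. Fit the initial straight portion of the trace, since substrate use and product accumulation slow the reaction later.
4. Subtract the slope of an enzyme-free blank to remove background drift.
5. Divide the absorbance change per minute by 6.22 for a 1 cm path, then multiply by the assay volume in milliliters. This gives micromoles of NADH per minute.
6. Divide by the milligrams of enzyme added to obtain specific activity. Compare independent batches at each coexpression level, because preparations vary.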